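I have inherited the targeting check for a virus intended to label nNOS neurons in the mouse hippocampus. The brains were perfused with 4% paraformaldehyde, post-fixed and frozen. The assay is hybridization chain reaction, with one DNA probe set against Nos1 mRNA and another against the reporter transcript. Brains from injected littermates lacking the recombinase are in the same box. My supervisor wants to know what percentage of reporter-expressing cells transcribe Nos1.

Is there any reason not to use these brains? Fixation causes trouble in this sort of count when nNOS protein is detected with an antibody. There, 4% paraformaldehyde probably masks epitopes, specific labeling looks leaky, and brief 1% fixation is the remedy. But my probes pair with RNA, and no antibody has to recognize nNOS at any stage. Fixation in 4% is standard for this assay and retains RNA well. I will use the tissue as it is.

First, I will cut cryosections through the injection site under RNase-free conditions, sampling at regular intervals in every mouse.

Second, I will follow the supplier's fixed-tissue protocol to permeabilize, hybridize both probe sets, wash and amplify, then counterstain the nuclei. Adjacent sections will get a housekeeping probe to confirm RNA quality, or amplifiers without probes to show background. The littermate sections will go through the same run.

Third, I will collect confocal stacks with constant settings. I will set the positivity threshold from the background controls before looking at any overlap.

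Fourth, I will mark reporter-positive cells with the Nos1 channel hidden, then reveal it and score each cell, checking in single planes that the signal does not belong to a neighbor.

Fifth, I will calculate 100 × cells with both transcripts / all reporter-positive cells for each mouse, and show the individual values with their mean.

If the controls behave and overlap is low, I will take that as a real targeting concern and see whether the littermates show recombinase-independent expression. I will describe the result as Nos1 mRNA overlap, which is what was requested. I can book the cryostat today.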